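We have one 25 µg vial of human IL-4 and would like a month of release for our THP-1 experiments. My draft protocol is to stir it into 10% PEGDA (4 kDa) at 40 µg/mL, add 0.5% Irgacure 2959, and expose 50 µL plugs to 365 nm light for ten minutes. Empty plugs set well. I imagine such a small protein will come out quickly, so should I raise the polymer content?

Change the loading order first. Your protocol could release only a percent or two at best, probably because curing radicals attack or immobilise the scarce cytokine.

Leave IL-4 out and add 5% 3-sulfopropyl acrylate potassium salt, whose negative groups can stretch release over weeks. Cure, wash five days in PBS, sterilise and rinse. Give each plug 250 µL of 2 µg/mL IL-4 for 24 hours at 37 °C, measuring what remains to estimate uptake. Follow release by ELISA with complete medium changes, and check that week-four samples still stimulate your cells.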